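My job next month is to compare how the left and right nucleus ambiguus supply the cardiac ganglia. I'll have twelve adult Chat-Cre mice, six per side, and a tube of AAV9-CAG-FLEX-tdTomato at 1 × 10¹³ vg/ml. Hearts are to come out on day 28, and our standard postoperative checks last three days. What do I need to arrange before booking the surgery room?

Three days of checks won't do. AAV in this part of the medulla can turn suddenly toxic two to three weeks in, however well the mice recover, and mine must reach week four. I'm tempted to use neat virus for such long axons, but 1 × 10¹² vg/ml labels them in cardiac ganglia with immunostaining. That makes tenfold dilution a practical precaution, though its safety benefit is unproven. I'll dilute, run a few mice first, and schedule daily weight, breathing and activity checks through day 28, with humane endpoints agreed beforehand.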